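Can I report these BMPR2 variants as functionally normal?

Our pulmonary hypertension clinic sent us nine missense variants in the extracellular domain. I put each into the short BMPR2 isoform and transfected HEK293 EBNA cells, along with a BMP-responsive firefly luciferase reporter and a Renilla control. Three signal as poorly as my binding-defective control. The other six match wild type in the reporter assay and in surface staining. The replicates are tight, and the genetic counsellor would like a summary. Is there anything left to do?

Readings like yours arise from the variant and the cell together, because the host has to fold, glycosylate and deliver the receptor. A production line can make a defective variant look normal in both signalling and surface staining, possibly by folding it unusually well. Your binding control cannot reveal this, since it should fail in any host.

**Retest all six in other cells before calling them normal.**

1. Use endothelial cells, preferably pulmonary, and an unrelated non-production host, such as a liver-derived line. Take the other three variants along.
2. Flag changes at glycosylation sites, cysteines and buried positions as folding risks.
3. In each host, include wild type, empty vector, benign variants, your binding control and, if available, a mild folding or glycosylation mutant. A host in which that mutant passes cannot support normal calls.
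4. Establish a wild-type signal first. Your short isoform is suitable, although it cannot assess tail variants. It signals without added ligand, so titrate DNA below saturation, serum-starve and include unstimulated wells.
5. Divide firefly by Renilla, then calculate activity within each host as (variant − empty vector)/(wild type − empty vector). Match constructs, readout and timing, and measure surface expression in every host.
6. Set thresholds from each host's benign and pathogenic controls. Passing in both new hosts means functionally normal, and failing in both means damaging, whatever HEK293 EBNA showed. Report anything else as host-dependent or indeterminate.
7. Where hosts disagree, compare surface-to-total receptor ratios and glycan maturation.

The evidence for this masking is thin. Its frequency is unknown, the folding explanation is untested, and assay differences may contribute. You can check it for your variants by running HEK293 EBNA alongside the new hosts under the same protocol. Meanwhile, tell the counsellor that the six await confirmation.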